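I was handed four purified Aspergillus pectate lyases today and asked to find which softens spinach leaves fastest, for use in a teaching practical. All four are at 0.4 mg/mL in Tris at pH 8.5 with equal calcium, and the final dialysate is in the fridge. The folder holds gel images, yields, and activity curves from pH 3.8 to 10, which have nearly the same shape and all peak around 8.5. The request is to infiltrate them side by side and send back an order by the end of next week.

Before I book plants, I should ask whether that one buffer favors anybody. It would if the enzymes wanted different conditions. An acid-preferring lyase in alkaline Tris could leave a leaf almost intact, and I would wrongly call it feeble. With a set like that, I would dialyze each enzyme at its own optimum and give each its own buffer control.

The curves in the folder settle the matter. These four rise and fall together, and they already sit at their common peak. Separate dialysis would only put them back at pH 8.5, at some cost in protein. I will run the comparison as requested.

Each leaf gets all four enzymes as supplied, along with inactivated enzyme and a patch of the saved dialysate, which will show whether the Tris itself hurts spinach. I will look after about five hours and then daily for up to a week, noting soft tissue separately from dry, dead tissue. If everything collapses by the first reading, I will dilute all four equally and repeat. The order I send back will be labeled pH 8.5.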